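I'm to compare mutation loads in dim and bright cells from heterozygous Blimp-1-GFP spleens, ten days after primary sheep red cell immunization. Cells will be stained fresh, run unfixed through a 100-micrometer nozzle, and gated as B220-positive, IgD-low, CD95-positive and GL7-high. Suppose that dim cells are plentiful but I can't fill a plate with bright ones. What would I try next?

The obvious fear would be fixative quenching the GFP, but these cells won't be fixed.

More relevant is that candidates must pass a fixed test before I examine them. If an unusual class fails that test, it will look rare however much material I run. I remember that the protein binding malaria-infected red cells to uninfected ones might be wrongly dismissed by a rule forbidding any expression in nonbinding parasites, which may transcribe it a little.

For me the suspect rule is GL7-high. The marker apparently wanes as Blimp-1 strengthens, so I'd be discarding bright cells and then declaring them scarce.

Before asking for more mice, I'll remove that restriction and view GL7 against GFP. The GL7-low or negative bright cells are mutated, so I'll collect them, indexed, alongside both GL7-positive fractions. I mustn't widen the dim gate to match, because GL7-negative dim cells are mostly germline and would make dim cells seem less mutated. I'll also exclude conventional B220-intermediate, CD138-positive plasma cells, which are bright but largely unmutated this early.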